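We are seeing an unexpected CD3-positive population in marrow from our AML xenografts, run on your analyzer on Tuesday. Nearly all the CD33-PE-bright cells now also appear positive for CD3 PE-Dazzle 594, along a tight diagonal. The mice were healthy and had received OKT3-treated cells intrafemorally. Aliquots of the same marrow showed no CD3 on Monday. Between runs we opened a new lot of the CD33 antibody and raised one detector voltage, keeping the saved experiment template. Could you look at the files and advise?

This is almost certainly undercompensated PE spilling into the PE-Dazzle 594 detector. I haven't seen the files, but a tight diagonal appearing overnight fits a voltage change with the old compensation matrix, especially if you raised the Dazzle detector. The new CD33 lot is a less likely contributor, though brighter staining would magnify the error.

Run fresh single stains at Tuesday's voltages, using the new lot, then recalculate and apply that matrix to Tuesday's files. They should be recoverable unless the signals went off scale. To confirm, run marrow stained with everything except CD3: if the diagonal persists, it's spillover. Real T cells would form a separate CD33-negative cluster.

If it survives recompensation, send both days' FCS files and controls, and we'll compare the old and new lots.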